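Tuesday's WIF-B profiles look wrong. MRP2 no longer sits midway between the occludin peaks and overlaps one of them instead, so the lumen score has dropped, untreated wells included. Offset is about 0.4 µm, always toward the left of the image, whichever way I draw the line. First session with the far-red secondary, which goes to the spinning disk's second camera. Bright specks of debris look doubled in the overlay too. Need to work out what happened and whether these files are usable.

This looks like misregistration between the two cameras. Biology wouldn't shift everything toward image left, and the doubled debris shows that the channels themselves are displaced. The files should be usable once corrected.

First I'll measure the offset on specks in the center and corners. If it is the same 0.4 µm everywhere, a simple translation of the far-red channel will do. If it varies, I need an affine transform to cover rotation and scale. Ideally I'll get that from a z-stack of 100 to 200 nm multicolor beads, using Tuesday's objective and dichroic before anyone adjusts the cameras, which will also reveal any focus offset. If the alignment has already changed, Tuesday's debris can supply the landmarks. I mustn't align MRP2 to occludin, since that would bias the score.

I'll apply one transform to copies of all the files, check that specks left out of the fit overlap to within a pixel, and rescore. Untreated wells should return to their usual values. If they don't, or single planes have a focus mismatch, I'll reimage, on one camera if the filters allow. From now on, every two-camera session gets a bead image.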